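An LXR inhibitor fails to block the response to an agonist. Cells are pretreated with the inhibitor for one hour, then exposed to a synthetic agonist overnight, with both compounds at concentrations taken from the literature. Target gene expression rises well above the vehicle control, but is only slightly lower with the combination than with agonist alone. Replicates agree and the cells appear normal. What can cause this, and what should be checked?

Most likely the agonist is outcompeting the inhibitor, since literature agonist concentrations are often saturating.

1. Test competition first. Run an agonist curve with and without inhibitor, where a rightward shift confirms antagonism. Then titrate inhibitor against the agonist's EC50 to EC80, often around 100 to 300 nM for GW3965.
2. The inhibitor may be degraded, serum-bound or lost overnight. Use fresh stock, keep it present during agonist treatment, and try six hours in low serum.
3. The response may be partly LXR-independent, especially with T0901317, which also activates PXR. Use GW3965 and measure both ABCA1 and SREBF1.

Include inhibitor alone and matched DMSO. If the inhibitor itself raises expression, suspect partial agonism, since some nominal inverse agonists, such as BE1218, may activate LXR in certain cells. In that case, or if there is still no shift, try another inhibitor, such as GSK2033 or SR9238, or knock down both LXR isoforms.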